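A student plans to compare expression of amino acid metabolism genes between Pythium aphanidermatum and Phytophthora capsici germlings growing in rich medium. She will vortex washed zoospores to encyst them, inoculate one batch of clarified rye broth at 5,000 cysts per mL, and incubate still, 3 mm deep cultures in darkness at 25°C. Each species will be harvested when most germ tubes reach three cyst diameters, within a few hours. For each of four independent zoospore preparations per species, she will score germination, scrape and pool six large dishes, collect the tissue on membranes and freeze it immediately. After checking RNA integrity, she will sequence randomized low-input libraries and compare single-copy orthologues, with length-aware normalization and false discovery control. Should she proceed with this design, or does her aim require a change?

The comparison depends on both species experiencing similar nutrition at harvest, because amino acid metabolism genes respond quickly to supply. My first worry is therefore that the faster-growing Pythium could deplete the broth and appear different simply because it is hungrier. That would be plausible in established mycelium, but 5,000 cysts per mL growing for a few hours represent very little biomass. They should barely alter a rich medium, and using one batch removes differences in starting composition.

Oxygen limitation in still cultures could also shift metabolism. However, the liquid is only 3 mm deep and demand at this density is small, so I see no reason to shake it. Developmental mismatch is another possibility, but harvesting by germ tube length handles that better than a fixed time would. Scoring germination will reveal whether either sample contains many more ungerminated cysts. Although 25°C is further below the optimum for Pythium, both species grow well there, and separate temperatures would introduce another variable.

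Next I wonder whether there is enough material. Assuming dishes about 14 cm across, six would hold roughly 280 mL, or about 1.4 million cysts. Even at a rough yield of one picogram each, with substantial collection losses, that comfortably supplies low-input libraries. Scraping recovers adherent germlings, and immediate freezing limits any transcriptional response to handling.

Young germlings still draw on stored reserves and may retain transcripts from encystment. That would trouble me if she wanted to describe mature hyphae, but germlings are her stated subject. Single-copy orthologues and length-aware normalization address the main problems of comparing counts across genomes. Expanded gene families will be left out, which limits the scope without undermining the comparisons she makes.

I would have her proceed as planned. I am fairly confident that depletion, oxygen shortage and stage mismatch pose little risk here, and that the design can show how expression of these shared genes differs between germlings of the two species under these conditions.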